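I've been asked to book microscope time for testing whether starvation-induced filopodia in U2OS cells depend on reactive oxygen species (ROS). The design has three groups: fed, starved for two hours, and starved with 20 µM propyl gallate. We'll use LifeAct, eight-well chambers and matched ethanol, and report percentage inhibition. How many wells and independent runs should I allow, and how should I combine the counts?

Before counting wells, I notice that the calculation assumes that our inhibitor lowers the active substance, though we haven't said which substance that is. Something that consumes a precursor can deliver more of its active product. Replication would only make that misleading answer more precise.

The likely precursor here is superoxide outside the starved cells. Propyl gallate probably dismutates it to H₂O₂, which crosses the membrane and carries the signal. Whatever the exact chemistry, this dose raises filopodia number in starved U2OS cells. Our inhibition would come out negative, and we might report ROS independence with handsome error bars.

So the booking has to be built around removing and supplying H₂O₂. I need fed cells alone, with 0.2 mM H₂O₂, and with propyl gallate. I need starved cells alone, with 60 µg/mL catalase, with heat-inactivated catalase, with propyl gallate, and with both propyl gallate and active catalase. That fills eight wells, each treated for two hours.

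I'll book three independent runs to begin with, and hold a spare session, since the enhancement's size is uncertain. From each run's mean counts, I'll calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed). Separately, I'll report whether peroxide induces filopodia in fed cells, and whether catalase wipes out the extra ones seen with propyl gallate.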